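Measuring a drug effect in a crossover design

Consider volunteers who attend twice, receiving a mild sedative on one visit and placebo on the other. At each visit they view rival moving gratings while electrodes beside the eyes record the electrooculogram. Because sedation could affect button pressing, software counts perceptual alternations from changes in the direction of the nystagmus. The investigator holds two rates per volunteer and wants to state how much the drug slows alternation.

Subtracting the paired rates probably understates the effect. Nystagmus detectors can read high when switching is slow and low when it is fast, even while correlating near 0.9 with reference counts. A plausible description is M = hT + f, where M is the measured rate, T the true rate, h the detected fraction and f the false detection rate. Pairing cancels a constant f, but the difference remains multiplied by h. If a quarter of switches are missed, a quarter of the effect disappears.

At both visits, therefore, include reported rivalry and a replay of physical reversals spanning slow and fast rates. Regress detected rate on reference rate to obtain the slope h and intercept f. Check the slope against replay, because unreliable button presses also flatten it.

If the visits share coefficients, divide the mean paired difference by h. Sedation can alter eye movements and blinking, however, and unequal errors can bias the effect either way. In that case, calculate T = (M − f)/h separately for each condition. Bootstrap volunteers through both stages and present raw and corrected effects.

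The model rests on limited evidence, so confirm that corrected rates match reference rates in held-out recordings.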